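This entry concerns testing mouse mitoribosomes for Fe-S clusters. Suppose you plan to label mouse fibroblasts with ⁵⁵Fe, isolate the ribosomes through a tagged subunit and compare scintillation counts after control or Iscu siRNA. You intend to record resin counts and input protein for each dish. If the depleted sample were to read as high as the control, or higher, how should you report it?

The detail to notice is that Iscu encodes a core assembly factor, so silencing it can alter the whole cell's iron load. In human HEK293 mitoribosome pull-downs, such depletion may raise counts even though clusters are present. That finding differs between labs and is not established in mouse cells, so check yours before reporting an absence.

Run bait and tag-only samples with and without confirmed knockdown. Count the lysate as well as the resin, normalize both to input protein, and blot the recovered complex.

- If bait counts decrease while background and recovery hold, use the standard interpretation, because stray iron only adds signal.
- If nothing moves, obtain independent evidence before deciding either way.
- If bait counts hold or increase along with higher lysate iron or background, treat the comparison as uninformative.

In that last case, co-deplete the mouse counterparts of the cluster-ligating subunits mS25 and bS18m. Verify that lysate ⁵⁵Fe stays close to the control. If resin counts then fall toward background, report that the iron is associated with the mouse particle.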